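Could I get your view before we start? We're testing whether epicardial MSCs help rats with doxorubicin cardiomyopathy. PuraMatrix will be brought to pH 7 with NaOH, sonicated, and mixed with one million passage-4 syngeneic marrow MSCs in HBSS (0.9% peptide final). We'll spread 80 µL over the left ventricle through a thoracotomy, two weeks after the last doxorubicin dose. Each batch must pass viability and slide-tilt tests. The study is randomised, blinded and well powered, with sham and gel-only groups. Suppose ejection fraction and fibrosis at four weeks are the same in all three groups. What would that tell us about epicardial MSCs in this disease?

A null result would speak to the cells only if a reasonable dose stayed alive on the heart, so I followed them from tube to ventricle. PuraMatrix stock is acidic enough to kill MSCs, but you neutralise and sonicate before adding them, and you test viability. Syngeneic cells should escape rejection, and after two weeks too little doxorubicin should remain to poison the graft.

Dose and nourishment also look reasonable. One million cells is about three million per kilogram, a conventional amount. Spread over two to three square centimetres, 80 µL makes a layer roughly 300 to 400 µm deep. At 12.5 million cells per millilitre, that is thin enough for diffusion from adjacent tissue to support much of the graft.

Whether the layer stays there is much less certain. On a tilted slide, a film of that depth experiences only about 3 to 4 Pa of shear from its own weight. In the rat, it sits on wet, lubricated mesothelium that deforms some 350 times a minute, or half a million times a day, while lung and chest wall rub against it. PuraMatrix is a soft, easily fractured gel with no covalent attachment to tissue. Neutralising it first and adding salt also means much of its assembly happens before it touches the heart, and the surface here lacks the injury of a fresh infarct to help anchor it. A batch could pass your test and still be wiped away within hours. Losing the gel would make all three groups alike, whatever the blinding or power.

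So matching results would show that this formulation, applied this way, gave no benefit, while leaving epicardial MSCs themselves unresolved. I consider early loss a substantial risk, though far from certain. Before the main study, coat a few doxorubicin-treated rats with labelled cells, close the chest, and quantify viable cells on the ventricle at one and seven days against hearts harvested immediately. Start the efficacy trial once that shows a persisting graft.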